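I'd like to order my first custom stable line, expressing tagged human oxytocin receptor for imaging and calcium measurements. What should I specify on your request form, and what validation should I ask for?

I would request human OXTR in HEK293 cells with an N-terminal SNAP tag, preceded by a signal peptide. A cell-impermeant dye then labels only surface receptors, and choosing far-red leaves green free for Fluo-4. A C-terminal fluorescent protein is simpler if you want no labeling step, but it also shows intracellular receptor and can affect trafficking. On some receptors a bulky tag there also weakens signaling, probably by hindering G protein coupling, though OXTR may tolerate it.

On the form, give the sequence accession, tag and linker, host, selection marker, and your microscope and calcium dye. Ask for moderate expression from a single integration site, ideally tetracycline-inducible, because overexpression distorts both potency and trafficking. If integration is random, request three clones spanning low to medium expression. CHO-K1 is a good alternative host if you need cells that withstand plate washing.

For validation, ask for sequence confirmation, mycoplasma testing, host authentication, and surface expression by imaging and flow cytometry. The key test is an oxytocin calcium concentration-response curve, with an EC50 expected around the low nanomolar range and block by an antagonist such as L-368,899. Parental cells should not respond, and transiently expressed untagged receptor should give similar potency. Make that comparison at similar expression, since spare receptors can hide poor coupling. Also request images of internalization after 30 minutes with 100 nM oxytocin, and evidence of stability over ten passages.

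Have at least three early-passage vials supplied, along with the parental cells and selection conditions, and freeze your own bank before starting experiments.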